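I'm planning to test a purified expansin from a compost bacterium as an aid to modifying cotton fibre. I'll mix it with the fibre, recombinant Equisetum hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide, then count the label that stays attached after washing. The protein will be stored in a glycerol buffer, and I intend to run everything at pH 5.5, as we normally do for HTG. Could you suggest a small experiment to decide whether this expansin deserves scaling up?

Test three pH values before you judge it. With *Bacillus subtilis* EXLX1 in *E. coli* lysate, acting on paper or plant stem cellulose, stimulation of *Equisetum* HTG is strongest at pH 4.5, moderate at 6–6.8, and slight or absent at 5.5. Your protein and fibre differ, but that is good reason to check, since pH 5.5 alone could make you discard a useful expansin.

1. Prepare triplicates with expansin, its glycerol storage buffer, and plain buffer, each at pH 4.5, 5.5 and 6. Confirm each pH in a scaled-up mock mixture.
2. Put bovine serum albumin in every tube to control for general protein effects, and include blanks with inactive HTG.
3. Incubate within HTG's linear range, stop with formic acid, wash thoroughly and count the fibre.
4. Subtract the blanks. At each pH, divide the expansin counts by the storage-buffer counts, so that glycerol's effects aren't credited to your protein.

Adopt the pH where expansin most clearly beats its storage buffer, and base the scale-up on a ratio reproducibly above 1 there.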